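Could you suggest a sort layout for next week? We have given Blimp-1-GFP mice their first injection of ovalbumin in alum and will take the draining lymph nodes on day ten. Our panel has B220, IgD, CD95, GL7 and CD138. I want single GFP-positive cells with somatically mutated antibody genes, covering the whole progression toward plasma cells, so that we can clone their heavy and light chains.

Leave GL7 unrestricted in your B220-positive, IgD-low, CD95-positive gate, and plot it against GFP. Collect GL7-positive cells whether GFP is dim or bright. Where GL7 is low or absent, collect only bright cells.

Germinal center cells appear to lose GL7 as Blimp-1 rises, so requiring GL7 would cost you mutated cells further along that progression. Taking everything green would add GL7-negative dim cells, which are mostly germline. This pattern rests on limited spleen evidence, so sequence a few lymph node cells from each fraction, including those you plan to reject.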